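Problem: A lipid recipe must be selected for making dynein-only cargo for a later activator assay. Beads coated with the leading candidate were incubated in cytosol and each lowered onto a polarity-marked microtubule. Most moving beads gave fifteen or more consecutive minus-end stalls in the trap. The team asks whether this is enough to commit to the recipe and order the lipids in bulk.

Diagnosis: Kinesin has not been excluded. Fifteen stalls at one landing amount to a single trial of the side touching the microtubule, and kinesin elsewhere could confound your assay.

Action: Before ordering, withdraw each tested bead into open solution, release it briefly from the trap to rotate freely, and catch it again. Return it to its original microtubule. Any clear plus-end stalls disqualify that bead. Repeat generously, counting active landings: if a mixed bead pulls plus-ward one time in five, you need fourteen independent landings to miss its kinesin less than 5% of the time.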